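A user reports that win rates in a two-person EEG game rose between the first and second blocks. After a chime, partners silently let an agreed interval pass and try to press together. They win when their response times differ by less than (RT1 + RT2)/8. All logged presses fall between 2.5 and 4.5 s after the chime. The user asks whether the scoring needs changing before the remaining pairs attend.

The standard rule can mislead when partners react as fast as possible, because similar reflexes then win without coordination. That calls for smoothly narrowing the margin below 1.6 s and warning players that speed makes the task harder, without disclosing the formula or breakpoint.

Here every press takes at least 2.5 s. Nobody is racing, and the adjustment would change no outcome. Keep the standard rule and continue, since performance commonly changes over time. Labs report mixed results with these games, so check response times and raw gaps alongside wins as sessions accumulate.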